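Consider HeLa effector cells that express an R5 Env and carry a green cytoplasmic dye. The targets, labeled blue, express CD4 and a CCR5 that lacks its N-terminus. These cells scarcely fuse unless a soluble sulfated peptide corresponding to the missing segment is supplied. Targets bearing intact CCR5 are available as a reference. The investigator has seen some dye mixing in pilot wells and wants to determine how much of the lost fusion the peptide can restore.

Add 200 μM peptide when the cells are combined, and keep it present through two hours at about 27°C and two more at 37°C. Then image.

The cool period blocks fusion while Env engages truncated CCR5, a step that appears to take hours and require bound peptide. Late addition therefore wastes the hold. Direct coculture at 37°C can also underestimate rescue severalfold, probably because Env inactivates first.

Establish the warmest nonfusing temperature for each receptor beforehand, including peptide with the truncated form. Hold the intact reference at its own value, near 18°C, which is too cold for good engagement of truncated CCR5. Controls given saturating gp41 inhibitor just before warming should show essentially no dye mixing.

Let F be fused cells divided by the sum of fused cells and unfused targets touching an effector. Percent rescue is 100 × [F(truncated with peptide) − F(truncated alone)] / F(intact). Match or report coreceptor density.

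Because the timing rests on one Env, extend the hold until rescue plateaus. The result describes capacity under favorable conditions, not efficiency at body temperature.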